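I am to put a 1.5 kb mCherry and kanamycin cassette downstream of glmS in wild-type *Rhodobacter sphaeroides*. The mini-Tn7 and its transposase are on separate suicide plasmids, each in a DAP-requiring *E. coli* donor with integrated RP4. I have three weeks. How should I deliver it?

Cargo size is the usual worry, but 1.5 kb is small for Tn7. What matters more is that two pieces, neither able to persist, must work together in one cell. Such deliveries can yield very differently between hosts, even with every known part supplied. My pieces are the two plasmids, and in this species simply mixing both donors with the recipient can give no colonies. I could waste my weeks rebuilding a sound cassette.

I'll therefore add a DAP-requiring helper strain carrying pEVS104. It looks redundant, but it recovers integrants, for reasons unknown. With washed cultures at OD600 3, I'll start with 1 mL recipient, 200 µL transposase donor and 400 µL each of transposon donor and helper. I'll mate on DAP agar at 30°C, for four hours and overnight, then select without DAP.

In parallel, I'll give the recipient a pBBR1 plasmid constitutively expressing tnsABCD, which substantially improves recovery. If I need that strain, I'll mate the transposon into it, then cure the plasmid by unselected growth.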